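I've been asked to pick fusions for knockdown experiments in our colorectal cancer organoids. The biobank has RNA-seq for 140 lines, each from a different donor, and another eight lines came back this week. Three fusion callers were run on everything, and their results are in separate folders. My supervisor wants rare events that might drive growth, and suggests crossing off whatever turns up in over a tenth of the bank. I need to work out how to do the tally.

These lists arise from three programs interpreting the same reads, each making its own mistakes, sometimes in huge numbers. If I tally every mention, one program's habitual error could get a real fusion crossed off.

I'll therefore keep caller labels and first require two callers within a line, banked or new. Only then will I count qualifying banked lines, divide by 140 and apply 10%, checking that expected drivers fall well below it. For pairs frequent in one caller alone, I'll discount that vote and review the rest. I can't assume this works, so I'll test confirmed fusions, leaving their lines out.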